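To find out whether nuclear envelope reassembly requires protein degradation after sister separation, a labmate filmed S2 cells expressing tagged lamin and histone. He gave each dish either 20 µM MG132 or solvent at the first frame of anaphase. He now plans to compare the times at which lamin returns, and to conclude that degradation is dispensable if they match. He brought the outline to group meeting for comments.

Our review was that matching times would say nothing about his question. In S2 cells, MG132 takes something like 30–60 minutes to become effective, so both groups would pass through anaphase with working proteasomes. His schedule is appropriate for human U2OS and RPE1 cells, which respond quickly.

He needs cells in which inhibition arrives after securin destruction has allowed separation, while some cyclin B remains. We advised him to mark a large set of metaphases, take a baseline image, add the drug without waiting and leave it in. He should image at five-minute intervals for at least two hours, then score lamin in cells that began anaphase about 30–60 minutes after dosing. Some cells will be lost to metaphase arrest.

The window is provisional and its yield unknown, so he should first plot fate against time from dosing to onset, then fix his selection rule for later sessions. He can then compare lamin return with solvent controls, timing both from separation. Arrested cells retain Cdk1 activity, so a delay would not show that any envelope protein must itself be degraded.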